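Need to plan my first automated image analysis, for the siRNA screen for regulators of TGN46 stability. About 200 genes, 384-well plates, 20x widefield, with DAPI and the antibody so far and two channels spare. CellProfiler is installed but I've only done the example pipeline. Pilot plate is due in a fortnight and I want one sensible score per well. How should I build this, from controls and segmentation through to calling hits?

Score each well by median per-cell integrated TGN46 intensity.

1. Add a whole-cell stain, plus GM130 to flag Golgi disruption.
2. Scatter 16 non-targeting wells, eight TGN46 siRNA wells and a few PLK1 transfection controls per plate, avoiding edges.
3. Image four to six fields at fixed, unsaturated exposures.
4. Correct illumination, then use IdentifyPrimaryObjects on DAPI and IdentifySecondaryObjects on the cell stain, never TGN46. Discard border cells, check outlines and subtract background before MeasureObjectIntensity.
5. Aim for a pilot Z′ above 0.3, ideally 0.5.
6. Across three replicates, calculate robust z-scores against each plate's non-targeting wells. Shortlist beyond ±3, flagging halved cell counts.
7. Confirm with two independent siRNAs and a Western blot, since dispersed TGN46 may fade into background and score as lost, even with normal GM130. Dim staining with a normal band suggests mislocalisation. If protein levels change, use qPCR and cycloheximide chase to establish altered stability.

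Practise on existing images this week.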